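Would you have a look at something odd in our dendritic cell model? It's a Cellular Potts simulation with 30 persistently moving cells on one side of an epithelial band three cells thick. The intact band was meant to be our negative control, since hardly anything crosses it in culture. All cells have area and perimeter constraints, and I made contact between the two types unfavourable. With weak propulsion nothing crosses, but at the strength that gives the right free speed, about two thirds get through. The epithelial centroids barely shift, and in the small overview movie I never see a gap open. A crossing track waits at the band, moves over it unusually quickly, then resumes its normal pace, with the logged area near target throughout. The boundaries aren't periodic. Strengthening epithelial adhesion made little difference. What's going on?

Your dendritic cells are probably fragmenting across the band. Strong propulsion pushes a few pixels through a junction, and that piece grows while the body shrinks. Total area stays on target and the centroid races across.

Replay one crossing at full resolution, saving every step and counting that cell's connected components. If it splits, reject copies that disconnect cells and allow only nearest-neighbour copying. If it stays joined by a thin thread, stiffen its perimeter constraint or lower the target, adding a stiff nucleus if necessary. Check for threading after enforcing connectivity too.

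Then refit free speed and repeat the control. If crossings persist, use the weaker propulsion and match speed by assigning less real time to each step, rescaling persistence and other rates accordingly.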